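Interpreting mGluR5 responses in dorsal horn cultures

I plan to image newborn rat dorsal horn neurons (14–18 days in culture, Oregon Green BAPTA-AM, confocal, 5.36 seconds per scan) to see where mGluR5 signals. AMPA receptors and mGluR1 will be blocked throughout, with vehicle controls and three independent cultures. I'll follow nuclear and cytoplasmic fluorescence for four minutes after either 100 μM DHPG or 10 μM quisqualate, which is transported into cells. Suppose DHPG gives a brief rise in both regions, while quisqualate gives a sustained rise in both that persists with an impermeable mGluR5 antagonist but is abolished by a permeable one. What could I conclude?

The evidence for receptor location here comes from which drugs can reach the receptors. DHPG acts mainly at the surface and gives a brief response. Quisqualate also enters the cell and gives a sustained response that survives surface blockade but disappears with a permeable mGluR5 antagonist. With AMPA receptors and mGluR1 blocked, this points to an intracellular pool of mGluR5.

One concern is that the dye reports calcium throughout the cell, so a nuclear rise could have begun in the cytoplasm. Calcium passes through nuclear pores and can spread across a soma in roughly a second, well within one 5.36-second scan. Indeed, DHPG raises nuclear calcium while acting at the surface. The images therefore cannot distinguish receptors on the nuclear envelope from those on the endoplasmic reticulum. However, calcium spread cannot explain why the two antagonists differ, so it leaves the surface versus intracellular distinction intact.

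Another concern is that quisqualate, a potent agonist, might outcompete the impermeable antagonist at the surface. To account for the result, those surface receptors would also have to produce a sustained signal, whereas a near-maximal DHPG concentration produces only a brief one. That makes escape from blockade the less likely explanation, although the antagonist should be used at a concentration sufficient for 10 μM quisqualate.

The supported conclusion is that these neurons contain functional intracellular mGluR5 whose activation produces sustained calcium elevation in both cytoplasm and nucleus, while surface activation produces a transient rise. Showing that blockade of quisqualate uptake removes the sustained phase would strengthen this. Assigning the response specifically to nuclear receptors would be a further claim, requiring evidence such as responses in isolated nuclei together with receptor localization.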